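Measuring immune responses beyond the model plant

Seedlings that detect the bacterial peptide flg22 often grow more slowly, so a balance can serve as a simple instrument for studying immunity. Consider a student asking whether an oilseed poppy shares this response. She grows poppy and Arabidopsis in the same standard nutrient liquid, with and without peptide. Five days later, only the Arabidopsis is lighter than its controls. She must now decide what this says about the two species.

The conventional reading is that identical conditions reveal a species difference in sensitivity. However, a shared medium need not suit both plants. The 1% sucrose customary in Arabidopsis work permits inhibition in that species but can obscure it in poppy. Her positive control establishes peptide activity alone.

Poppy should instead be treated in liquid Murashige and Skoog medium with vitamins, at pH 5.7, without sucrose. Since the evidence for masking is sparse, the student should include a parallel set containing 1% sucrose, with salt strength and medium replacement held constant. In each medium, at least eight seedlings receive 5 µM flg22 and at least eight receive water. After five to seven days, she calculates each medium's percent inhibition as 100 × (1 − mean treated weight / mean mock weight), and then repeats the experiment.

Responsive poppy typically falls about a quarter short of its control weight without sugar. Inhibition confined to that condition makes the original result medium-dependent. Even a persistent negative calls for a reactive oxygen assay on leaf discs before any claim of insensitivity.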